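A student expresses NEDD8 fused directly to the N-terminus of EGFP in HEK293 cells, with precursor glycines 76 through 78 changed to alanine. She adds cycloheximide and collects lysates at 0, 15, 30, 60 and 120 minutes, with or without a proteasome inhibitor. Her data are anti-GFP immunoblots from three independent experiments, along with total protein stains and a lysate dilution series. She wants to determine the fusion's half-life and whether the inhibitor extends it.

**Question 1. Does she need to change the construct before answering her question?**

No. A direct fusion of non-cleavable NEDD8 to GFP's N-terminus causes trouble when its abundance in mammalian cells is inferred from fluorescence. The protein emits so little light that flow cytometry misses most of its accumulation. That application calls for a spacer between the domains and a check of fluorescence per unit of protein. Her measurements, however, come from immunoblots. The antibody detects the denatured fusion whether or not it ever fluoresced, so she can analyze the chase in the ordinary way.

**Question 2. How should she calculate the half-life?**

She should first locate the intact fusion near 36 kDa, keeping any free GFP near 28 kDa out of the measurement. Using the dilution series, she chooses an exposure within the linear range. She subtracts local background from each fusion band and divides by the total protein signal in that lane. Next, she divides each value by the time-zero value for the same treatment to obtain the fraction remaining.

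She then plots the natural logarithm of that fraction against time, leaving out bands too faint to quantify. If the points follow a straight line, its slope is −k, and the half-life is ln(2)/k. Each experiment and treatment gets its own fit.

**Question 3. How should she judge the inhibitor's effect?**

She should compare decay rates with and without inhibitor within each experiment, then report the half-lives and their spread across repeats. Consistently slower loss with the drug supports a proteasomal contribution to turnover. Continued loss could reflect incomplete inhibition or another degradation route. If a band never falls to half its starting intensity, she should report a half-life longer than 120 minutes. None of these conclusions depends on how brightly the protein glows.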